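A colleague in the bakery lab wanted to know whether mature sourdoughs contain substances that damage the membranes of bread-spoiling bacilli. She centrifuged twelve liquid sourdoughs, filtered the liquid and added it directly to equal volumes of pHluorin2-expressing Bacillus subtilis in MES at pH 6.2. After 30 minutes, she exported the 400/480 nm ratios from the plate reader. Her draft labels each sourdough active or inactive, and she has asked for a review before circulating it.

Neither label is supported yet. Sourdough liquid is rich in lactic acid, and such samples can leave pHluorin2 faint and without its excitation peaks, even when half the mixture is 200 mM MES. An ordinary-looking ratio could then hide damage, while a low one could be spurious.

She should repeat the assay with filtrates brought to pH 6.2 using NaOH. Controls should include unfermented flour extract as the intact reference, fully permeabilized Bacillus, and producer and non-producer supernatants, all at that pH.

She should collect 520 nm emission with 400, 440 and 480 nm excitation. In each well, the middle reading must fall below the mean of the outer two. Wells without that trough need a pH check and another run, and faint or doubtful ones need full scans.

For passing wells, percent intact is 100×(R − Rpermeabilized)/(Rintact − Rpermeabilized), where R = F400/F480. Values of 50% or lower merit confirmation with fresh, neutralized filtrate.

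The limited evidence for this artifact concerns Listeria, so she should compare her own sensor's spectra in raw and neutralized liquid.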